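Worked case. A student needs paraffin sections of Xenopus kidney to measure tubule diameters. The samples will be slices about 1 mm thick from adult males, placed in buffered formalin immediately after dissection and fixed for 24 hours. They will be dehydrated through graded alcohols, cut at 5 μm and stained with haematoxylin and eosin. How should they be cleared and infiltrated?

Kidney autolyses quickly, but immediate fixation of thin slices answers that concern. The next question is whether small size can be trusted to mean rapid processing. It may not when a specimen is packed with stored material that slows the replacement of one fluid by another. Early embryos of this same frog, of similar thickness, reportedly section better after 12–16 hours of xylene, probably because their yolk otherwise retains alcohol and excludes wax.

That exception depends on yolk, and adult kidney has none. Thin slices of ordinary soft tissue are just what routine schedules are designed for, and the standard warning about brittleness applies to them. The student should clear in two changes of xylene, about 20–30 minutes each, until the slices look translucent. Two or three changes of molten paraffin, about 30 minutes each, complete the preparation for embedding.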